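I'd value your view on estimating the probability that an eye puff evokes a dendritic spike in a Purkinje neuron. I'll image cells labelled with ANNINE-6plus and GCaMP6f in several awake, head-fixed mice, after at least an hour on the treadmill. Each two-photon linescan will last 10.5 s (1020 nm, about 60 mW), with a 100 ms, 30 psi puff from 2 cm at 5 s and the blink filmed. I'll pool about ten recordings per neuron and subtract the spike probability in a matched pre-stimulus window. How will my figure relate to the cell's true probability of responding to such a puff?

Your figure should be a fair estimate of the cell's response probability, though a noisy one for any single neuron.

The dendritic complex spikes driven by the climbing fibre are large events, and having voltage and calcium together should let you identify and time them well. They also occur spontaneously at roughly 1 Hz, so a 100 ms window will contain one about 10% of the time. Your subtraction gives the extra probability due to the puff. That is slightly below the probability of evoking a spike, because a trial with both a spontaneous and an evoked spike counts only once. If the two are independent, a true 0.50 would read about 0.45, and dividing by one minus the baseline probability recovers it.

I did wonder whether habituation would make it misleading to pool early and late trials. For that to matter, the response would have to fade substantially within about ten presentations. But 30 psi from 2 cm is a strong, aversive stimulus, and corneal puffs remain effective over the hundred or so trials of an ordinary eyeblink conditioning session. Yours are at least ten seconds apart, and the filmed blinks will show whether the mouse keeps responding. Even a drift from 0.55 to 0.45 would leave the pooled value only 0.05 from the starting one, so I would pool the recordings as planned.

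Compare that with the sampling error. Ten trials at a probability near 0.5 give a standard error of about 0.16, or roughly 0.18 after the subtraction. Individual cells will therefore scatter around their true values, while the average across neurons and mice will be considerably tighter.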